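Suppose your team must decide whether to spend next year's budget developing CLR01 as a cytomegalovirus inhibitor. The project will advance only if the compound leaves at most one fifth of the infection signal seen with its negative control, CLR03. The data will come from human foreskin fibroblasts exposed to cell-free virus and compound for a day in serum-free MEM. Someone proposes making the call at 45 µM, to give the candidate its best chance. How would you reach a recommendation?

Look at what that budget hangs on. It is a ratio, and the ratio assumes that the control does nothing. At 45 µM, that assumption fails. These cells cope with CLR01 up to 50 µM, but their metabolic viability declines within a day when CLR03 exceeds about 17 µM.

Try some imaginary numbers. Vehicle gives 100 and CLR01 gives 15, a comfortable pass against an inert control. Now let the control slip to 60. Fifteen over sixty is a quarter, and you have cancelled the project without CLR01 being any less effective.

So move the decision to matched doses of 5 and 15 µM. You have room, because around 2 µM CLR01 can already halve infection. Run MTT and cell counts in parallel, as the infection signal may not reveal a loss of viability, and require CLR03 to resemble vehicle on all three.

Show the committee 45 µM CLR01 as supporting evidence, controlled only by vehicle. Apply the funding rule to the 15 µM pair, and agree on that before anyone runs the plate.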